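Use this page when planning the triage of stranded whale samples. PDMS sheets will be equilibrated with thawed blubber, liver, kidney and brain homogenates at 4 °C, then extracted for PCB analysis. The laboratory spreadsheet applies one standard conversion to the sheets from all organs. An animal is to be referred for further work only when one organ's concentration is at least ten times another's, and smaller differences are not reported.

1. Keep one conversion for every organ, because only tenfold contrasts count here. Sheets absorb contaminant-bearing lipid unevenly between organs, which matters in close comparisons. Gains near 1%, with a lipid/PDMS partition coefficient near 23, shift concentrations by only tens of percent.

2. Calculate C = A / (1.23m), from blank-corrected amount A and initial sheet mass m. This pooled allowance is ample for triage.

3. Divide each animal's highest organ concentration by its lowest, since that is its largest contrast. Refer the animal if the ratio reaches ten.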